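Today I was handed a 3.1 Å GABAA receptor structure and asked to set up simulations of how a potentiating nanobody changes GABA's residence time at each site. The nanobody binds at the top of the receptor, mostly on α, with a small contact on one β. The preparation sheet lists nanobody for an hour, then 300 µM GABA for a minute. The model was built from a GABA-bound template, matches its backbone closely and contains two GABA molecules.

Before I simulate GABA leaving, I need to know that it was there. The potentiator went in first and could have closed loop C on the contacted β subunit from a distance, before GABA arrived. My prediction is that this pocket may be shut and vacant while the other is full. The backbone match cannot settle it, and both ligands may have come from the template.

I'll get the map refined without symmetry, choose a contour that shows GABA strongly at the uncontacted β, and examine the other pocket without changing it. If the side chains are equally sharp but the ligand is missing, I cannot call that GABA an observed starting pose. I would be timing the escape of a molecule we had inserted ourselves.

In that case I'll request a GABA-first structure for the doubly occupied runs. If the site fills, that supports exclusion by early closure. If it stays empty, I must consider competition, negative cooperativity or local resolution.

This mechanism rests on little evidence, and absent density still allows low occupancy. I'll also ask for washout recordings, because potentiation need not mean slower release.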